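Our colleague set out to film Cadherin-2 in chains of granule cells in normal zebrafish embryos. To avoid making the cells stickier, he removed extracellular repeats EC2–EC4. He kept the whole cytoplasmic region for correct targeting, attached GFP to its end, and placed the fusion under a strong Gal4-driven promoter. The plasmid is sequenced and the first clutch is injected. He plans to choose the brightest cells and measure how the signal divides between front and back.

The construct should be rebuilt before he collects movies. Removing adhesion was sensible, but a non-adhesive cadherin with an intact tail has the layout of a dominant negative. Its tail probably takes catenins from the native protein. Cells can then look healthy and polarized yet never leave the rhombic lip, and choosing the brightest would select those most at risk.

He should proceed as follows.

1. Keep the EC2–EC4 deletion, along with the existing signal peptide, prodomain, EC1, EC5 and transmembrane segment.
2. End the cadherin after the few charged residues just inside the membrane, and let the fluorescent protein replace the rest. This is the essential correction. The tailless protein can still follow full-length cadherin by associating with it in the same membrane.
3. Induce it by heat shock near migration onset, or establish tolerance separately for his continuous driver.
4. Compare the brightest cells with unlabeled neighbors for departure, chain formation, speed and direction. Include an established ectodomain-deleted dominant negative to show that he can detect disruption.
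5. Test for colocalization and co-immunoprecipitation with full-length cadherin carrying another tag. Counterstain membranes to distinguish surface clusters from Golgi and vesicles.
6. Express fluorescence in the front, middle and rear thirds as fractions of the cell total. Analyze resting and elongating phases separately, since pooling would blur the forward shift.
7. To see whether clusters travel, exchange the tag for a photoconvertible one, convert a small patch, and follow it for one step, about 45–60 minutes.

The risk from his exact construct is inferred from its resemblance to the dominant negative, and the replacement has little testing behind it. Running both side by side would check that inference. The new reporter cannot rescue a mutant, work without native cadherin or directly reveal tail-dependent regulation. If he needs exact native proportions, he should tag the endogenous gene.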